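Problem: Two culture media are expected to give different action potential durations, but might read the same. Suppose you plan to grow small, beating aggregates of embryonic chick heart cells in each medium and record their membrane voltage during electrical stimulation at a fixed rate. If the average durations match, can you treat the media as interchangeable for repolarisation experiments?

Check the unstimulated beats first. In immature human stem-cell-derived clusters with one particular KCNH2 allele pairing and background, pacing misses a duration difference that spontaneous beating shows. Chick aggregates may or may not behave likewise.

Action: Without holding current, average at least ten spontaneous beats for duration, take-off potential and upstroke velocity. Compare media at overlapping cycle lengths. Then pace, near 1 Hz if the intrinsic rhythm permits, and report the fraction following, because fast stimulation can exclude slowly repolarising aggregates. Accept the media as interchangeable only after comparing both kinds of beat.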